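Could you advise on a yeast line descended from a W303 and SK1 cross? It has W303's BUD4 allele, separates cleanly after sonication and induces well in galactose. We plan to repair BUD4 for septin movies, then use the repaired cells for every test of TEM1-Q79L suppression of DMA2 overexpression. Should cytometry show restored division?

Clumping would be most people's concern, but your line separates cleanly. I'd look instead at your reliance on a single version of the stock, because a host's own genes can produce effects that get blamed on the experiment. Chick embryos, for instance, can make an inherited viral protein that passes for infection by an injected vector.

Your restored Bud4 could similarly make a good suppressor look poor. In W303, hyperactive Tem1 restores septin clearance and growth with either allele, but division by cytometry only with the native truncation. The mechanism is unknown, so I can only suspect that your repaired hybrid will accumulate undivided cells.

To find out, build control, defect, suppressor and combined strains with each allele. Confirm the defect in both sets, follow DNA content into the second cycle, and score clearance, constriction, division and growth separately.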